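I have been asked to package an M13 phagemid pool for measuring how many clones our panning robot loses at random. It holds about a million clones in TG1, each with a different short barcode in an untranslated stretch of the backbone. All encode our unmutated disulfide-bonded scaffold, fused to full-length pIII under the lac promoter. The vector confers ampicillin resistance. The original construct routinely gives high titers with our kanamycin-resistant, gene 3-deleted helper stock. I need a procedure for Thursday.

Can I trust the original construct as a guide? That goes wrong when a library encodes many different proteins, some of which may harm the host. Superinfection can then yield several logs less than the parent, perhaps because harmful variants spread through F pili. In that case I would electroporate the plasmid pool into F-negative cells already carrying the helper genome.

Here, though, the barcodes are untranslated. Every cell makes the same protein, and we already know that it packages well. There are no harmful protein variants to spread, and another electroporation would only add work and a chance to lose barcodes. I will superinfect as usual.

1. I will inoculate 50 mL of 2xYT containing 100 µg/mL ampicillin and 2% glucose to an OD600 of 0.05. That covers a million clones many times over.
2. I will shake it at 37°C to an OD600 of about 0.5, so that the cells have pili while glucose keeps the fusion repressed.
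3. I will add 10 to 20 infectious helper particles per cell and incubate at 37°C for 30 minutes standing, then 30 minutes with gentle shaking.
4. I will pellet the cells, resuspend them in glucose-free medium with ampicillin and 50 µg/mL kanamycin, and grow them overnight at 30°C.
5. I will spin out the cells, infect fresh mid-log TG1 with serial dilutions of the supernatant, and count colonies on ampicillin plates.
6. I will calculate copies per barcode as titer × volume / number of clones. At 10^10 units per mL, 0.1 mL would provide an average of 1,000.
7. I will sequence the barcodes in the packaged stock, because the robot's losses must be measured against what actually goes in.

All I need before Thursday is medium, plates and a fresh TG1 streak.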